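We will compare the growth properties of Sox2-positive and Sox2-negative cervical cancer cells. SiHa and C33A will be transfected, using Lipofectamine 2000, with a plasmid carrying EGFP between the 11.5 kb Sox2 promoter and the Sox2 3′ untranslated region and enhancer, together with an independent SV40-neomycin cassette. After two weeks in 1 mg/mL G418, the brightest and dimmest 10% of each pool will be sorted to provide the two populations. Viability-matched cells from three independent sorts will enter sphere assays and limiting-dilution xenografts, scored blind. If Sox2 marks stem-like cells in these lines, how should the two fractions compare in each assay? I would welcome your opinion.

Promoter reporters are easiest to interpret when every cell carries the same intact insertion. A G418-selected pool lacks that uniformity. Copy number and integration site vary, and a large plasmid can break or become silenced while retaining neomycin resistance. Some dim cells will therefore express Sox2, and some bright cells will owe their intensity to favourable insertions.

To erase the comparison, this variation would have to overwhelm regulation by the Sox2 sequences. That is possible, but less likely than partial mixing. The construct includes extensive native regulatory DNA, and sorting opposite deciles favours cells with real differences in its activity. If Sox2-positive cells are a minority, even reporter-defective dim cells will be mostly negative, while the bright fraction should be enriched. Integration effects should thus mainly shrink the contrast.

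If Sox2 marks stem-like cells, the bright fraction of each line should form more spheres and initiate tumours more often at low doses, giving a higher estimated tumour-initiating frequency. The dim fraction should still produce some spheres and tumours, especially at high doses. The fold difference cannot be predicted. Endogenous Sox2 staining of the sorted cells should establish their purity before they are called positive and negative, particularly if the assays show little difference.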